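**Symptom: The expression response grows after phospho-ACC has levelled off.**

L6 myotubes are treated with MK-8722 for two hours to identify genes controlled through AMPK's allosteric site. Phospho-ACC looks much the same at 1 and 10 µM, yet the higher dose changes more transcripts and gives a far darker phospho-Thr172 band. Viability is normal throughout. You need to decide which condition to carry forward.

**Likely cause:** The higher dose may be restricting respiration and recruiting AMP-dependent activation. Picking the longer gene list would then overstate the allosteric response. Cells can remain viable while this happens.

**Fix:** Carry forward 1 µM provisionally, and see whether less will do.

1. Repeat the two-hour treatment in the same medium at 0.1, 0.3, 1, 3 and 10 µM, holding DMSO at 0.1%.
2. Add vehicle wells and a phenformin control for energy stress.
3. Probe phospho-raptor as well as phospho-ACC and phospho-Thr172.
4. Keep the lowest dose with strong substrate bands and little change in Thr172.

**If doubt remains:** Protection from phosphatases can also darken the Thr172 band. Measure oxygen consumption, or calculate energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP). A drop supports stress, but a steady charge cannot exclude it because AMPK buffers ATP loss. A knockout will not distinguish the routes, as it abolishes both.

**Scope:** Evidence for this dose window is limited. Recheck it after changing serum, differentiation state, duration or activator.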